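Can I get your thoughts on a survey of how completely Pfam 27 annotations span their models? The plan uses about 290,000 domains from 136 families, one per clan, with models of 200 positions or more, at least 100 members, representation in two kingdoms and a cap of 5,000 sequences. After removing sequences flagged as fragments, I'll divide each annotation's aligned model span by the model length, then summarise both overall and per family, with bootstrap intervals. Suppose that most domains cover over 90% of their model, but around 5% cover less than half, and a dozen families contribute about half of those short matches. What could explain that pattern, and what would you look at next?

Most short matches probably reflect alignment or annotation artefacts, with relatively few truly truncated domains. Their concentration in a dozen families suggests models that span several smaller units, or divergent regions and insertions that split one domain into multiple hits. Unflagged fragments and faulty gene predictions probably add others.

For those families, plot where matches start and stop on the model. Recurring breakpoints at structural boundaries suggest composite models, while consecutive complementary hits suggest split domains. If a match ends at a protein terminus, check the gene model. If unannotated sequence flanks it, try extending the alignment with HHpred. Finally, report the short-match rate with and without those families, bootstrapping by family.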